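In HEK293T cells given 5 µM forskolin, the overexpressed C-terminal fragment of the receptor ADGRA3 barely changes a cAMP-responsive (CRE) reporter, although it raises the signal without forskolin. Testing only at 5 µM would wrongly label it inactive.

Forskolin stimulates adenylyl cyclase, which makes cAMP. The G protein Gs also stimulates this enzyme, while Gi/o inhibits it. The response is flat because Gs-dependent and Gi/o-dependent effects offset each other. Background cyclase stimulation probably helps set which one wins. The fragment lowers the signal at 50 µM, although a different assay format could contribute to that reversal.

Before calling a receptor inactive, run this check with one protocol throughout.

1. Titrate receptor DNA at zero, submaximal and high forskolin, starting with 0, 5 and 50 µM for 5 hours. Divide luminescence by that of empty vector, matching total DNA and treatment.

2. Run each condition with and without the pertussis toxin S1 subunit, which uncouples Gi/o except Gz. In 96-well plates, use 10 ng S1 plasmid, 30 ng reporter and 0–100 ng receptor, with vector to 140 ng per well. At 5 µM, this exposes a modest rise with the fragment.

3. Verify surface expression, and include known Gs and Gi receptors as controls.

In HEK293A cells, the fragment gives net stimulation at 5 µM, hiding its inhibition, so calibrate each line. In HEK293T, full-length ADGRA3 tends to lower the signal at 5 µM. The toxin shifts it upward, but omitting forskolin does not clearly reveal stimulation. No hidden stimulation appears with the Gi-coupled receptor BILF1, or with the fragment lacking its first three residues.

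Some other receptors, including the β2-adrenergic receptor, also drive both pathways. Complete cancellation isn't established for other receptors, other cell types, ligand-driven responses or direct cAMP assays, so check before trusting a flat result there.

One forskolin concentration is enough for following an established Gi-only response, or for measuring net output under one defined condition.

If the direction reverses or the toxin exposes a rise, treat the flat result as masking. Confirm by comparing Gs (Gαs/olf) knockout and parental cells at 5 µM. In HEK293A, knockout exposes modest inhibition by the fragment but shrinks the forskolin response roughly tenfold. A G-protein dissociation BRET (energy transfer) sensor is a workable test of Gi coupling upstream of cyclase.

If you see only a rise unaffected by toxin, test for Gs with the knockout. If you see only suppression that the toxin flattens, report Gi/o activity and use the clearest single condition. If everything stays flat with good expression and working controls, report no detectable ligand-independent Gs or Gi activity in this assay.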